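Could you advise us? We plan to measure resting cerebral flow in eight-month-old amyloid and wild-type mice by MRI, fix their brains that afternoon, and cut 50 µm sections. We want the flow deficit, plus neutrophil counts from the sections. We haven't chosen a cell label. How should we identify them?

Pairing a label with a functional measurement invites caution, because probes can disturb what they bind. Expressed lipid probes, for instance, scatter a cell's recycling compartment by tying up a lipid it needs. But such interference requires a living target, exposed before the measurement ends.

Injected anti-Ly6G, even at a non-depleting 0.1 mg/kg, can raise flow in amyloid mice but not wild-types, probably by loosening neutrophil adhesion, and so shrink the deficit. Labs differ on this, so check it if you ever label live animals.

Your cells, however, need identifying only after fixation, when flow is already recorded and nothing can move. Stain the sections with anti-Ly6G as usual, and report the MRI deficit without correction.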